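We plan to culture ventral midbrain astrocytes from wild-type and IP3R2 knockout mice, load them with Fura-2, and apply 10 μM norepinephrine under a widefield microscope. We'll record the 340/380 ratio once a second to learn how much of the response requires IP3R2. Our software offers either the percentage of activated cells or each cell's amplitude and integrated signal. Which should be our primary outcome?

Accepted answer: People will warn you about uneven dye loading, but your ratio measurement largely cancels that.

What catches my eye is the use of a pass/fail score for a deletion that leaves similar proteins in place. Such a score works if the function disappears. If some survives, a feeble response and a huge one earn the same mark, and a large loss becomes invisible.

You are deleting one of three IP3 receptor types. In slices of the ventral tegmental area, most astrocyte somata lacking it can still release stored calcium in response to norepinephrine, probably using the other types. Should your cultures behave similarly, you would get two high percentages and wrongly call IP3R2 dispensable. Culture changes receptor expression, so treat this as a possibility to test. Even in slices, wild-type results range between labs from nearly every soma responding to no obvious response, for unknown reasons.

Choose amplitude and integrated signal, and establish first that your wild-type cultures respond. If they don't, a flat knockout trace tells you nothing, and hippocampal astrocytes are worth trying as a positive control for the drug and rig.

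Then apply norepinephrine for three minutes and measure both genotypes over the same window, starting with the minute after onset. Hold the baseline at its pre-drug value, because a sliding one can subtract away a plateau. Look for large oscillations giving way to a low, steady rise. With GCaMP6f in slices, that rise can be about a third of wild-type height, but measure the proportion afresh for Fura-2, and show the traces beside your numbers.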